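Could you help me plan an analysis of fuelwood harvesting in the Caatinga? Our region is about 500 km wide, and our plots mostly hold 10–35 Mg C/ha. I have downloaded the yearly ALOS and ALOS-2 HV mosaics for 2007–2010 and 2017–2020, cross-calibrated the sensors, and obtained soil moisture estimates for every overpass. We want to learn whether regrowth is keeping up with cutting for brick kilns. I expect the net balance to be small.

Annual mosaics are patchworks of paths imaged on different days and already adjusted by the provider. Probably partly for that reason, their offsets may track your moisture estimates only weakly and survive a correction. Just 0.5 dB over ten years resembles about 1.2% annual change, enough to swamp your balance.

I would therefore find the odd passes directly. Make sixteen hectare-scale maps, one per early–late pairing, of 100 × (late − early) / (early × years elapsed), using linear power. Take a window 240 km across track and 90 km along it, and separate path combinations by their day gaps.

Describe each combination by its first quartile, third quartile and proportion of woodland pixels (above 10 Mg C/ha) beating the median change of all pairs. Flag it if any measure lies beyond the local 10th or 90th percentile. Slide the window a third at a time, rejecting areas flagged more often than not.

Composite each period, weighting years and dates by their retained pairings. Convert to biomass, subtract and divide by each pixel's interval. Finally, confirm that protected stands look steady and documented cutting still shows.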